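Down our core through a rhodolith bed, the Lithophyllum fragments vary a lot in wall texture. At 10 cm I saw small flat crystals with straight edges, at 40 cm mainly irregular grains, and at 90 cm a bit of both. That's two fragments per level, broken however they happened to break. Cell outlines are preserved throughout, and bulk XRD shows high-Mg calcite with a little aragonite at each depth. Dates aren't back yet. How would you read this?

I wouldn't read a downcore trend into this yet. With two randomly broken fragments per level, the likeliest explanations are:

1. Fracture direction, wall layer and tissue differ. Even fresh Lithophyllum can show granular outer walls in the perithallus but neat plates in the hypothallus (basal cells, or those overgrowing conceptacles). Results vary between labs, so check both tissues in your material. Refracture five or more fragments per level along the filaments and compare equivalent walls, preferably hypothallial.
2. Fragments have altered unevenly, as reworking mixes ages and exposure histories. Look for pitting, overgrowths and magnesium loss by EDS on polished sections, and exclude altered pieces. Preserved outlines and bulk XRD can't rule this out, and the aragonite may simply be infill.
3. Several species are present, so check their anatomy.

Start by breaking one 40 cm fragment both along and across the filaments, exposing both tissues, ideally beside a live-collected control. If both textures appear within it, you don't need depth to explain them.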